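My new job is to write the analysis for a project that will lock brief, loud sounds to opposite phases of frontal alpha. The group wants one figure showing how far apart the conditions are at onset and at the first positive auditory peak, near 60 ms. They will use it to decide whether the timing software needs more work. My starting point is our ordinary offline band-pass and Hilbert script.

A zero-phase filter builds each output sample from the future as well as the past, and just after a loud sound that future contains an evoked response. Our script uses such a filter. Even with accurate onset phases, it will show the conditions nearly together at 60 ms, an effect that seems to come from the response bleeding into earlier estimates. An estimate restricted to past samples will show them still nearly opposed.

So the figure needs both estimators, on matching trials, at both latencies. For the causal one, I'll end a raw window at each latency and take its FFT. I'll zero the negative bins, double the positive bins, and weight the spectrum by the complex response of a causal band-pass from 0.75 to 1.25 times that person's alpha frequency. The last point of the inverse FFT gives the angle.

I have no grounds to call either 60 ms value the real phase, so each gets its method's name. If both onset estimates hit the targets, I'll tell the group to leave the timing software alone.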